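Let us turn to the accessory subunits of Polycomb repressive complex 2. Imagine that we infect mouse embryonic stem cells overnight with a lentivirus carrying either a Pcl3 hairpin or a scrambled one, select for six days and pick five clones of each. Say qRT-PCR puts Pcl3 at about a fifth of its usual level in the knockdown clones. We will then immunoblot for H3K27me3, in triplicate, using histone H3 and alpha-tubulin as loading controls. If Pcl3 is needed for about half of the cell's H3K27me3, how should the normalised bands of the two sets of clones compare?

We begin with how much Pcl3 is left. If the protein follows its message, the knockdown clones retain about a fifth of the normal amount. Half of the cell's H3K27me3 does not need Pcl3 and should persist. If the other half falls in proportion to Pcl3, we keep a fifth of it, giving 0.5 + (0.2 × 0.5), or 0.6 of the control level. This is a rough figure, since the response need not be proportional, but even complete loss of Pcl3 would take us only to about 0.5.

We also need enough time for the old mark to disappear. Embryonic stem cells divide roughly once or twice a day, diluting their existing histones each time. Six days of selection, followed by expansion of the clones, is ample for a new steady state.

We might wonder whether the hairpin also silences other genes. All five clones would share such an effect, and the scrambled control would not reproduce it. To alter our prediction, however, it would have to suppress one of the relatively few genes that set bulk H3K27me3, such as Ezh2, Suz12 or Eed, or markedly change the state of the cells. Off-target repression is usually modest, and we have no reason to expect such a hit. A second hairpin or a rescue would strengthen the case if we were trying to establish Pcl3's role, but here its contribution is given, and the measured knockdown is enough to predict a drop.

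Finally, losing a methyl mark does not remove the histone that carries it, so total H3 and alpha-tubulin should be similar in both sets. With five clones each, blotted in triplicate, the difference should show through ordinary scatter. We therefore expect the normalised H3K27me3 bands of the knockdown clones to be clearly weaker, at roughly 50 to 60% of the scrambled controls.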